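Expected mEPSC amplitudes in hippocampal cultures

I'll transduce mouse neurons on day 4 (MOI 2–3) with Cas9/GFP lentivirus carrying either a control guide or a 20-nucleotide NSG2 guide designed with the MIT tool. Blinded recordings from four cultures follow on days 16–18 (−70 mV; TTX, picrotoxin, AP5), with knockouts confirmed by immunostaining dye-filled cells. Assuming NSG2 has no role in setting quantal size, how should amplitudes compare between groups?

With TTX, picrotoxin and AP5 at −70 mV, the recorded events are AMPA receptor responses to single vesicles. If NSG2 does not set their size, a difference between groups would need another cause. Viral load, Cas9 and GFP are shared by both groups, and twelve to fourteen days should allow ample editing and protein turnover, with loss confirmed in the recorded cells.

One possible cause is off-target cutting by the single NSG2 guide, which neither the control guide nor NSG2 staining would reveal. To shift the mean, it would have to disrupt a gene that affects quantal size in a large share of the neurons. For a guide selected computationally for specificity, that is unlikely. A second guide or a rescue would become important if a difference appeared.

Another is an indirect effect of event frequency. At an MOI of 2–3, roughly 85–95% of cells could be transduced, so a large change in network activity might provoke homeostatic scaling. That requires a substantial, sustained effect of NSG2 loss on firing, which nothing here establishes. A lower frequency alone would reduce the number of events collected without altering their size, provided that detection thresholds and recording quality are comparable.

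Amplitudes should therefore be indistinguishable between control and NSG2-knockout neurons, with similar cell means, roughly 10–25 pA in typical cultures, and largely overlapping cumulative distributions. Variation between the four cultures will probably exceed any difference between guides. Frequency could still differ, since the assumption concerns only quantal size.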